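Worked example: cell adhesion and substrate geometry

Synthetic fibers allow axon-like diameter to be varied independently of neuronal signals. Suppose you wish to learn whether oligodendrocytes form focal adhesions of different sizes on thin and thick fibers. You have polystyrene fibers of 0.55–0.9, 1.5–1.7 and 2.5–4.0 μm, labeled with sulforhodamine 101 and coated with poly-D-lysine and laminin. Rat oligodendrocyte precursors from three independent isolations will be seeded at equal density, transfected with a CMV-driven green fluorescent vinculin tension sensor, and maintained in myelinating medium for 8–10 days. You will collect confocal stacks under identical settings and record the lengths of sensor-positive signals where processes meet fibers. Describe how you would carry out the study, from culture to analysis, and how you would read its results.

The measurement depends first on whether the sensor marks adhesions faithfully. It retains vinculin's talin-binding head and actin-binding tail, so it should localize normally. Excess expression could enlarge adhesions or add diffuse fluorescence, but creating a false trend would require that effect to differ with diameter. With one construct and comparably bright cells, that is unlikely. Differentiating precursors also divide little, so usable expression should persist in some cells for 8–10 days.

Optics set the other limit. Confocal resolution is roughly 0.25 μm laterally and 0.7 μm axially, against adhesion lengths of roughly 0.5–3 μm. Blurring makes a 1 μm object appear only slightly longer in the image plane, but curvature foreshortens signals running around thin fibers. Measuring along the fiber axis largely avoids this bias.

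Each isolation should therefore be seeded across all three fiber classes, transfected and differentiated in parallel. Moderately expressing cells with oligodendrocyte morphology are imaged in sequential green and red channels, without saturation, using roughly 0.1 μm pixels and 0.3 μm steps. Discrete green signals touching red fibers are segmented by one rule relative to local cytoplasmic background, and their lengths and local fiber diameters are recorded. Paxillin staining of a subset can confirm their identity. Lengths are then summarized by cell and isolation.

Consistently longer signals on thicker fibers would indicate longer adhesions, the reverse would indicate shorter ones, and matching distributions would indicate no resolvable diameter effect. These lengths report adhesion size, while tension would require a separate FRET measurement.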